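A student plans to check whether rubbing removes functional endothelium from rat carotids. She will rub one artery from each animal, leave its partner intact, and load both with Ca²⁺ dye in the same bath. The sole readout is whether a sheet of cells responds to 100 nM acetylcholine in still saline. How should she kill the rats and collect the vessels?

Failed dye loading could mimic successful removal, but the intact partner would expose a bad loading solution.

Less obviously, an injected euthanasia drug reaches the tissue under study, and preparations with the same active ingredient can have different side effects that pass for biology. Pentobarbital sold as Pentoject suppresses nearly all flow-evoked Ca²⁺ signalling in washed carotids, whereas Euthatal does not. Flow studies should therefore use CO₂, or a product tested against the flow response itself.

To mislead this student, however, the drug would have to make an intact artery unresponsive to applied acetylcholine. Even after Pentoject, roughly nine cells in ten respond, which cannot be mistaken for a stripped surface.

She can use the customary approved pentobarbital overdose, with no brand comparison. She should confirm death by femoral exsanguination, remove both carotids and run the paired test.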